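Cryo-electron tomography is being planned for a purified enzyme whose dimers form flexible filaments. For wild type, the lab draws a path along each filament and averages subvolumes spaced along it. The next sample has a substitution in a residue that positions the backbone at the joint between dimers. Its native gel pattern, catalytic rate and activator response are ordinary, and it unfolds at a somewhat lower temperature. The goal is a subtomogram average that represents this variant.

An average describes only the particles that were extracted. Suppose a tomogram contains N dimers, with a fraction p in filaments. Sampling along paths reaches at most pN and ignores (1 − p)N, so it is representative only when p is large.

Do the assays establish that? If free and stacked dimers each work at rate k, total activity is kpN + k(1 − p)N = kN. The fraction cancels, and it cancels again with activator if both forms respond. A gel reports association during electrophoresis, which does not fix p in ice.

The remaining clues are the altered joint and the negative ΔTm, defined as variant minus wild-type melting temperature. Both warn that p could be near zero, although neither proves it.

Extraction should therefore begin with isolated particles. Search for dimer-sized blobs, use boxes 1.5–2 times the longest dimension, add a larger search for pairs and apply no helical symmetry. If dimers are too small to align in tomograms, collect single-particle images.

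Imaging support for this reasoning is still slight. Freeze wild type at the same concentration in the same buffer, and draw paths only where you see filaments.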